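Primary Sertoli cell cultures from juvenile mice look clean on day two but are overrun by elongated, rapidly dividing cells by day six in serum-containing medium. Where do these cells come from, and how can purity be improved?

They are most likely peritubular myoid cells, plus some interstitial fibroblasts, carried over on the tubules. Serum lets a few outgrow the Sertoli cells, which largely stop dividing by two weeks of age.

The biggest gain comes from serum-free DMEM/F12 with insulin and transferrin, using laminin coating if attachment suffers. During isolation, follow the first digestion with collagenase and hyaluronidase (about 1 mg/mL each, 20 to 30 minutes). Wash by gravity settling three to five times, discarding the supernatants, since centrifugation brings the contaminants down too.

If they persist, plate on Datura stramonium lectin and wash off unattached cells after an hour. Hypotonic shock only removes germ cells.

Check purity on day six with SOX9 and alpha smooth muscle actin, since vimentin stains both populations.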